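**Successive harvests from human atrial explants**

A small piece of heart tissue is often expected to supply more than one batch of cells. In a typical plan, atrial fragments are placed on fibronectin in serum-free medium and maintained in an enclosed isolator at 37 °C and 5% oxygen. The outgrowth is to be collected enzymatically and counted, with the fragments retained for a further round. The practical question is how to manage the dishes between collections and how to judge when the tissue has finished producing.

Each harvest count is the result of two events: cells migrate out of the explant, and they stay attached to the surrounding surface until they are lifted. A failure of either produces a low count, so an empty dish cannot by itself demonstrate exhaustion.

The distinction is important for atrial explants in serum-free isolator culture. The first harvest, typically taken with about 7.5 minutes of TrypLE Select, is normal. If the dish is merely refed, subsequent growth is scanty or aggregated and the yield drops severely. Cells may nevertheless still be leaving the tissue, only to appear to lose attachment and withdraw into it again. Reapplying fibronectin produces a robust second harvest.

Recoating is therefore standard whenever a second collection is wanted from this system. First, collect the outgrowth and retain the explants. Next, treat the culture surface with fibronectin at 10 µg/mL in saline for 30 minutes. Finally, replace the solution with complete serum-free medium and resume culture. Good attachment in the first round is no reason to omit the treatment, and clumps or bare areas should raise suspicion of poor adhesion before tissue is thrown away.

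The probable cause is removal of the coating by the enzyme, with no replacement from the medium, although a different feature of the isolator environment may be responsible. Renewing the coating is sensible on either account. It may reasonably be repeated after later collections, though a benefit past the second harvest is not established.

Not all explant cultures need this treatment. Serum-free heart explants harvested weekly in conventional incubators yield well, apparently without it. Where repeat yields fall in another setup, share the next specimen equally among replicate dishes, recoat half after the first harvest and refeed the rest, then compare viable counts after the same interval. Retain simple refeeding wherever yields hold up, and for serum-free atrial explants in an isolator, recoat from the first collection.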